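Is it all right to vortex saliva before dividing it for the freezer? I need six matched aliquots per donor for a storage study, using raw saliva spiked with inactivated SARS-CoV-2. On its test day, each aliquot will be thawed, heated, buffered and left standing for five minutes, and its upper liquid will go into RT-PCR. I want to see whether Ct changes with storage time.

Best answer: Your vortexing comes before storage, with a settling period still ahead of the reaction. That makes it the right choice, because it evens out the aliquots. Mixing causes trouble when it resuspends sediment in heated, buffered, spiked saliva just before transfer into RT-PCR, raising Ct values and losing some positives. That effect differs between labs, and you can check yours by comparing mixed and settled portions of spare aliquots. Your planned transfer already leaves the sediment behind, so vortex well, divide the saliva and freeze it as intended.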